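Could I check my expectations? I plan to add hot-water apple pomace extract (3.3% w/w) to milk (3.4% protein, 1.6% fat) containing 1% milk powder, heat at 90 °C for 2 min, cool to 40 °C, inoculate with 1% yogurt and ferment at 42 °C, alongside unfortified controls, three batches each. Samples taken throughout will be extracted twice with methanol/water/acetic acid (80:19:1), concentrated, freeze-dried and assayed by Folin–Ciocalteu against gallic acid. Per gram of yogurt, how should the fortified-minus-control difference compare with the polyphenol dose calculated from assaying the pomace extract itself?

Suppose the batches agree, the gallic acid curve is linear and the controls are steady, yet the difference fails to match the dose. The subtraction removes milk's own Folin response, but the unfortified yogurt contains no apple polyphenols, so it cannot show whether those are recovered. Extraction is the unchecked step.

Loss there is likely. The mixture contains roughly 35 mg of protein per gram. If the extract is around 1% phenolics, as a rough illustration, the dose is only 0.3 mg per gram, a hundredfold less. Proline-rich caseins bind procyanidins and oxidised polyphenols strongly, and heating to 90 °C unfolds whey proteins, exposing thiols that can couple covalently to quinones. Acidified methanol releases much of the small, loosely held material, such as chlorogenic acid and phloridzin, but it also precipitates the protein, carrying tightly bound phenolics into the discarded pellet. Phenolics attached to the extract's pectin can follow, since pectin is also insoluble in 80% methanol. All of these count when the extract is assayed directly in water.

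An opposing error is possible because Folin reagent also responds to peptides released during fermentation. Most of that background cancels, however. The extract would have to stimulate considerable extra proteolysis to replace the missing signal, which is unlikely during a few hours with a yogurt culture.

The fortified-minus-control difference should therefore be positive but below the calculated dose, with most of the gap already present before fermentation. Its size needs measuring, and it should be reported as extractable Folin-reactive material, since a shortfall does not demonstrate polyphenol destruction. To locate the loss, take the same dose through the whole extraction in water, unheated milk, heated milk and finished control yogurt, comparing each with the directly assayed extract.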